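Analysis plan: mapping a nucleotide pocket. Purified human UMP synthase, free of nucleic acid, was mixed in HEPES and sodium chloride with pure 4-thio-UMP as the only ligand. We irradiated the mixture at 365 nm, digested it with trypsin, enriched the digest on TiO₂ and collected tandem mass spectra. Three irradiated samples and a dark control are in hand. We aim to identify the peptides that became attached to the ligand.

The ligand here is a free nucleotide with one phosphate. When 4-thiouridine is crosslinked within RNA, then digested with nuclease P1 and enriched on TiO₂, a diphosphate adduct (+385.9916 Da) can dominate and must be searched. Its extra phosphate may come from a neighbouring nucleotide. This mixture contains no RNA chain or phosphate donor, so that concern does not apply. We will search as usual for the ligand minus H₂S (+306.0253 Da), treat it as cleavable, filter at 1% false discovery rate and compare the matches with the dark control.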